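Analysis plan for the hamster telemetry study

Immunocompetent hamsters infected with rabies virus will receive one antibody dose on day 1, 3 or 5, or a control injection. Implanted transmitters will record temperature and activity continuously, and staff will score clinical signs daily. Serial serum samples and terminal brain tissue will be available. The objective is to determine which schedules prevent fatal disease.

The primary outcome will be survival to day 120, with humane endpoints counted as deaths. Normal telemetry when the last control dies will not count as success, because one dose may merely defer illness, even in immunocompetent hosts. Replication can resurge two to three weeks after treatment, and death can come over two months after infection. An early negative scan would be equally inconclusive.

Each schedule will have its own Kaplan–Meier curve with confidence intervals. Healthy animals removed early will be censored at removal. We expect earlier dosing to perform best, but will test this two-sidedly and interpret small groups cautiously.

Serum measurements will provide the antibody half-life. We will plot each animal's telemetry alongside its remaining antibody fraction, 0.5^(days since dosing/half-life). Three uneventful weeks will not justify reduced monitoring. Survivors' brains will undergo quantitative RT-PCR, reported separately from survival because healthy animals can retain viral RNA.

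These expectations come largely from mice, and laboratories' results are mixed. We will check whether they apply here by examining the timing of every late illness.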